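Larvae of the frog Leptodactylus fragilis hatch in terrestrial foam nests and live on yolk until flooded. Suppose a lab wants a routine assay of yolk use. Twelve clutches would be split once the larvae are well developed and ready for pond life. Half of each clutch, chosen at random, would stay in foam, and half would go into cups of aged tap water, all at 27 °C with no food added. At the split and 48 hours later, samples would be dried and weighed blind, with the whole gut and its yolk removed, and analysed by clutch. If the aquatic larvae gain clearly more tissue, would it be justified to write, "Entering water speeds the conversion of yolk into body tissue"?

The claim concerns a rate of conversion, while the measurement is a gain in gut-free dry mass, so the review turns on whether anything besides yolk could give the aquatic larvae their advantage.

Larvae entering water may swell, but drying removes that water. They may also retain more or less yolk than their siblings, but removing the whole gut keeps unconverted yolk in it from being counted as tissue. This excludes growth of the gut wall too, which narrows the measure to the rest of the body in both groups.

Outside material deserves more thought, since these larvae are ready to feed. What needs establishing is whether withholding food keeps them from eating. Aged tap water is not sterile, cups can acquire a microbial film, and debris can travel with the larvae. Nutrients assimilated from any of these would add gut-free dry mass to the aquatic group specifically, and would be credited to yolk because yolk is the only source the assay allows for.

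No argument from the stated conditions settles how much is swallowed. The relevant knowledge is empirical: in water that looks clean, well-developed larvae of this frog may carry gut loads of brown material and produce feces by 48 hours, unlike their yolk-laden siblings in the nest. This is slender evidence, and it leaves the nutritional value of the material undetermined. It is nevertheless enough to make fasting something the lab must verify before naming the source of the tissue.

I would not approve the sentence on a difference in mass alone. The supported conclusion is that entering water increases tissue gain, possibly through yolk use, incidental feeding or both. Since every larva is being dissected anyway, the routine should include a record of foreign gut contents and feces in both groups, which would show at little cost whether the stronger interpretation remains tenable.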